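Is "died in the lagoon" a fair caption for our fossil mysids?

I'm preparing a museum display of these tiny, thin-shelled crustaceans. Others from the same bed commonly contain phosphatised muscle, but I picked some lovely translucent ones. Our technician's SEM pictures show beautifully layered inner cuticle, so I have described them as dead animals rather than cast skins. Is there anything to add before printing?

That caption could announce the death of animals that simply moulted and swam off. Reading layers as evidence of a corpse comes from thick-shelled lobsters. Thin-shelled prawns can shed fully laminated cuticle, so unless the rule has been checked in your mysids, even "probably died" overreaches.

Look for flesh instead. Confirm that similarly sized mysids in that bed normally preserve muscle, then examine yours in daylight and 365 nm ultraviolet. Shell shines too, so ask your technician for emission spectra from several spots, about 1 mm² each, through a 410 nm long-pass filter. Scale each to its own maximum and compare with known muscle and cuticle from the site.

If muscle turns up, keep the caption. If a well-exposed body has none where it is expected, write "moult". In prawns, losing only the carapace strengthens that verdict, given calm water and quick covering, but check that pattern before relying on it in mysids. For anything unresolved, print "fossil mysid", and keep your reasons in the specimen record.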